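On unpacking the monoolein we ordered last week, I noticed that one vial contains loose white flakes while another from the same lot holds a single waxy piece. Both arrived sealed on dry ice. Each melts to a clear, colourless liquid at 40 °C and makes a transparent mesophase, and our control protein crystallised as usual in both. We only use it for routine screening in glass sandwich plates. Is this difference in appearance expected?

Yes, that is normal, and both vials are fine to use. Monoolein is a waxy solid that melts at about 35 to 37 °C, so it can arrive as flakes or a single lump depending on how it was filled and cooled. A clear, colourless melt, a transparent mesophase and your usual control crystals are all the checks routine screening needs.

Store the vials tightly closed at −20 °C and let them reach room temperature before opening to avoid condensation. Next time you melt one, divide it into small aliquots, under nitrogen or argon if available, to save reheating the whole stock.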